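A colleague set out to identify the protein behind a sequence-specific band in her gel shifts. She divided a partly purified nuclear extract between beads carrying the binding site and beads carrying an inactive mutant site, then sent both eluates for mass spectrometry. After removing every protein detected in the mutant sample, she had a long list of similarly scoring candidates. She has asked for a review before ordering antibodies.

Such lists arise because DNA beads collect many sticky proteins, while mutant beads also catch some genuine factor. Her subtraction may therefore have removed the answer. She should repeat with two rounds, sending the mutant-bead supernatant to fresh wild-type beads and the wild-type-bead supernatant to fresh mutant beads. This preclears both samples and depletes the control of factor. The approach is only lightly tested, so gel shifts should confirm that activity survives mutant beads and ends up in the final wild-type eluate alone. She can then rank enriched proteins by spectra and distinct peptides.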